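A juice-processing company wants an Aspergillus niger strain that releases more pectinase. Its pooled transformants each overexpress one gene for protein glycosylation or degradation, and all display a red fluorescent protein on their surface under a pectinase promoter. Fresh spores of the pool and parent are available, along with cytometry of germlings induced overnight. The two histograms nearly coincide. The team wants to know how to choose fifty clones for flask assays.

Induce the pool for about three days, digest the mycelium into protoplasts, and sort those.

To see why, treat output as roughly the smaller of two rates: protein supply and processing capacity. These genes should mainly alter capacity. In germlings, supply is probably too low to reach it, so good and ordinary clones glow alike. They can separate once secretion is heavy, but by then the hyphae cannot pass a nozzle. Removing the wall solves that, and even a surface reporter can leave usable signal.

Handle the parent identically throughout.

1. Follow pectinase secretion over time to find when it rises strongly.
2. Grow fresh spores in minimal medium with 2% glucose for 24 hours at 28 °C.
3. Move one-tenth volume into pectin medium and shake at 160 rpm until that rise, taking 72 hours as a first guess.
4. Digest the hyphae at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful. Filter, and hold them in about 1 M sorbitol.
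5. Look for a bright tail beyond the parent, harvesting later if there is none.
6. Sort the brightest singly, at low pressure, into minimal medium with 2% glucose and 1 M sorbitol. Allow for losing two-thirds, so fill 150 wells.
7. Regenerate with gentle shaking for 96 hours at 28 °C, then spot 10 µL on potato dextrose agar to sporulate.
8. Around day five of flask induction, compare pectinase per unit of mycelial protein against a marker-matched parent and random transformants.

These conditions are adapted from Trichoderma reesei, so check digestion and survival, and confirm that reporter protoplasts outshine reporter-free ones. The capacity argument is a hypothesis, and the location of the remaining fluorescence is unknown, so only the flasks establish better secretion.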